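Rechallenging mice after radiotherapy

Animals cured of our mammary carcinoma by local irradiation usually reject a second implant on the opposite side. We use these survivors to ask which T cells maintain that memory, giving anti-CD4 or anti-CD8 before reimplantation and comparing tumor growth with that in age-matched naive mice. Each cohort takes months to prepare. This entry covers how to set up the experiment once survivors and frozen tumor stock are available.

1. Test the rechallenge stock for CD4 and CD8 before injecting any survivor. Epithelial origin does not guarantee their absence, and antibody acting on the implant could make lost memory look like continued rejection.

2. Use the depleting clones, since their binding is what matters. Viability dye, Fc block and an isotype guard against false positives, while splenocytes show that the stain works.

3. Examine tumors from untreated mice too, excluding infiltrating lymphocytes. Markers can appear during growth in the animal.

4. If both samples are negative, deplete normally, with isotype groups among survivors and naive mice. Measure how much depletion narrows their gap in mean log burden.

5. If either is positive, keep that antibody away from the tumor. Give naive recipients negatively selected survivor T cells, with or without the subset, and then challenge them. Confirm that complete transfers protect, since this alternative needs validation in our model.

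6. Do not substitute earlier dosing or baseline subtraction. Antibody persists, and direct killing changes the load that memory must control. If rejection continues and direct action remains possible, record the subset's role as undetermined.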